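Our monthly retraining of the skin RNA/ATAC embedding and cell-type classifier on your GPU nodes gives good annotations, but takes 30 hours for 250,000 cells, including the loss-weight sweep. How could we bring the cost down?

Drop the monthly loss-weight sweep first, since it multiplies the cost and the best weights are unlikely to move much for the same tissue and assay. Check whether recent sweeps chose similar values, then fix them. If you currently run ten configurations, that alone could take you to roughly three hours.

If one weight controls an RNA-label loss on the embedding, try zero once, then fit a 30-neighbour kNN on the RNA latent. That loss often does nothing for ATAC accuracy and can lower it, depending on the method. If zero does as well on annotated ATAC cells, you can stop tuning it for good.

Next, consider whether you need to retrain at all. If each month just adds similar samples, keep the features fixed and run the new cells through the saved encoder and classifier. When new batches need adapting to, fine-tune the last checkpoint at about a tenth of the original learning rate, mixing in old cells and using early stopping. If only the labels changed, refit just the classifier.

Save full retraining for a new chemistry, new cell types or a drop in validation performance. Then sweep on 30,000 to 50,000 cells, stratified by donor and type, and stop poor trials early. Check GPU utilisation too. If it is low, cache the PCA, LSI and other preprocessing in a CPU job and look at data loading.

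Before switching, compare one cheap run with your latest full model on held-out donors. Look at recall for each cell type, because overall accuracy can hide the loss of rare populations such as Merkel cells.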